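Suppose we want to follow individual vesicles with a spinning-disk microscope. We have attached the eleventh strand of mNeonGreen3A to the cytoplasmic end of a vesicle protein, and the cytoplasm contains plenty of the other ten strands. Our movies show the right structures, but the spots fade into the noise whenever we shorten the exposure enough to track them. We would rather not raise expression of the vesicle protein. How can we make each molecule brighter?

Most of you would string together four tags with flexible spacers. With this strand, expect that to buy only about a third more light. You have also repeated a greasy patch, and the copies probably gather together instead of binding their partner. That explanation comes from structure prediction, so treat it as likely rather than settled.

What you should do is shorten every repeat from sixteen residues to its first thirteen. You lose an aspartate and two methionines that the barrel hardly needs. Now add back one or two aspartates at the end, so that neighbors may repel, and try each version with and without tyrosine in place of phenylalanine twelve. Leave the spacers in, and attach each array to a folded protein.

Then test them as arrays, with the native array alongside. Remember, the original looked fine as a single tag! Supply excess partner, divide each partner-expressing cell's green signal by a reference made from the tag's transcript, and compare medians, including that of intact protein. Before you track anything, check the spectrum and look for aggregates, which you could mistake for vesicles.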